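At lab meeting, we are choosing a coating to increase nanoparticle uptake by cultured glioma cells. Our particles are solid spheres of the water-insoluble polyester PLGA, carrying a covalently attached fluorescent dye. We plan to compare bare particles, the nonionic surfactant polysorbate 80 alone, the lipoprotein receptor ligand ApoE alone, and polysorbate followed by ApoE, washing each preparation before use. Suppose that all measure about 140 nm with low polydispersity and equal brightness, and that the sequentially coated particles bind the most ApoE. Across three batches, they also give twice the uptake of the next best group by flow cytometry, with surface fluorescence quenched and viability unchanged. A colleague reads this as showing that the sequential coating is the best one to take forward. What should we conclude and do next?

Twice the fluorescence means twice the uptake only if the signal stays with the particles and comes from inside the cells, so I want to think about what else these coatings could do.

Polysorbate 80 is a detergent, and ApoE is a protein that binds and remodels lipids. Together they might break a lipid carrier into smaller objects or carry a loosely held dye into cell membranes. But these are solid, insoluble polyester spheres with covalently attached dye, and their size, polydispersity and brightness match after coating. I see little room for either dissolution or dye transfer.

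Could the surfactant make the cells leaky instead? The preparations are washed, viability is unchanged, and particles with polysorbate alone do not reach the same uptake. Free ApoE could compete for receptors, but washing removes most of it, and competition would tend to lower uptake in the winning group.

A protein coat could also clump the particles so that more settle onto the cells, or simply make them stick to the outside. The uniform 140 nm size gives me no reason to suspect clumping, and quenching deals with surface binding. Three batches make a lucky preparation unlikely.

That leaves the reason for the advantage. Polysorbate might help by loading more ApoE, by holding it in a better conformation, or by changing which other proteins adsorb from the medium. The binding result fits the first explanation without proving it, and I would not claim that a particular receptor has been identified. Yet each explanation leads me to the same coating. We are choosing what gets the most particles into cultured glioma cells, and a receptor blocking experiment would not change that ranking.

I am fairly confident that my colleague is right. Polysorbate followed by ApoE gives about twice the uptake of the best alternative under these conditions, and the comparisons already made answer the plausible objections. We should take the sequential coating forward as it is.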